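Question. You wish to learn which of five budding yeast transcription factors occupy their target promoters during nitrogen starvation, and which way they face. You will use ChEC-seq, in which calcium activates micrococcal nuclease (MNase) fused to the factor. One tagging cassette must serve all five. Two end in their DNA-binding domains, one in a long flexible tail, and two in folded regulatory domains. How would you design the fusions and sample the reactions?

Model answer. Occupancy will register only if something further happens after binding. Any assay with such an added condition loses the true positives that fail it. Young brain organoids, for example, can contain a hormone-activating enzyme yet release no detectable product into their medium, possibly because they retain or destroy it.

The added condition here is contact between MNase and DNA. The folded regulatory domains might hold it out of range, and those two factors would be wrongly listed as absent during starvation.

I would therefore use about 33 mostly hydrophilic linker residues: eight from the vector, then 3×FLAG and a few joining residues. Eight alone can eliminate cleavage, probably by limiting reach, and need not give tighter or more directional cuts. For orientation, I would favour the terminus closest to bound DNA, and consider tagging the other end where a tail or domain intervenes. I would call sites about 30 seconds after calcium addition, compare flanks at strong motifs (p < 0.001), and accept late, poor-motif peaks only with independent support.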